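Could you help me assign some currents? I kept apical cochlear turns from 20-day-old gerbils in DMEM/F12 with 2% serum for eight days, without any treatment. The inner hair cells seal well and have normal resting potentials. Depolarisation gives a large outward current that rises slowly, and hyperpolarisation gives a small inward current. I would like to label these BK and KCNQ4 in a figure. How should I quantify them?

Traces like these arise when mature cells regress in culture. Your medium contains about 1.1 mM calcium, which closes most resting transducer channels and removes the depolarisation that sustains maturity. BK disappears by about day 5, and the immature inward rectifier I_K1 reaches roughly 100 pA by day 8. Your currents are probably the delayed rectifier I_K and I_K1. Resting potential can stay normal because I_K1 can replace the KCNQ4 current.

Check before labelling them:

1. Step from −84 mV to about −25 mV and measure BK at 0.7–1 ms. Subtract this from the current at 160 ms to obtain I_K.
2. Hyperpolarise from −64 mV. I_K1 activates and rectifies inwardly, whereas KCNQ4 current deactivates. Do not fit leak at very negative voltages, as that subtracts I_K1.
3. Measure KCNQ4 current as peak minus steady current at −124 mV. Its loss in explants remains unconfirmed.

To retain more BK next time, buffer free calcium to 40 µM with roughly 2.2 mM HEDTA. The timings come from small samples, so include fresh tissue and intermediate days.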